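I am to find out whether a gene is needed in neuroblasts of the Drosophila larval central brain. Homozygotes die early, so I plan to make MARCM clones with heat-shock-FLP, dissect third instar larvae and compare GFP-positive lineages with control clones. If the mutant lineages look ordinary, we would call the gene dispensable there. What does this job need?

Above all, it needs evidence of genotype other than GFP. Central brain neuroblasts commonly stop expressing an intact tub-GAL80 without recombining. They keep the label as they divide and pass it to their daughters, so a heterozygous lineage can pass for a healthy mutant clone. That would hand me the answer "dispensable" even for an essential gene.

I'll stain for the gene product to flag suspects. If leftover protein could confuse me, my first choice is a GAL4-independent marker distal to the FRT on the GAL80 arm, since true clones lose it.

I also want fewer impostors to sort through. In reporter lines, an extra GAL4 raises background and an extra GAL80 lowers it, though not always to zero. I'll therefore start with one GAL4 and two tub-GAL80 copies, both distal to the FRT on the same arm.

To learn my own background, I'll count clones in about 20 lobes each from shocked and unshocked siblings of the same age, food and rearing temperature. Only clones verified as mutant will count toward calling the gene dispensable.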